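Dear colleague,

A biochemist naturally assumes that a mutant which stops binding in cells has lost its affinity. Yet trimming the last residue from a docking site for 14-3-3 proteins may weaken affinity only moderately. The trim also hinders addition of a phosphate that binding requires, and cells report both defects together.

Likewise, an inhibitor of the kinase S6K1 seems to test catalysis alone. But PF-4708671 also increases the kinase's own phosphorylation, and may lower tubulin acetylation by removing the unphosphorylated form. Each intervention changes two things while we credit one. Now to your plan.

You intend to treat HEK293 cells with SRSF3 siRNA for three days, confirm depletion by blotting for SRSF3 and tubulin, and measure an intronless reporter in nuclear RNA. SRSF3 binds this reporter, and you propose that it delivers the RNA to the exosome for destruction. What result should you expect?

You are removing a whole protein to test one of its jobs. Whatever depends on that protein may go too, enlarging the effect. Here, delivery corresponds to affinity or catalysis, and the unnoticed second casualty could be the decay machinery. I expect the reporter to rise, but it might do so even if SRSF3 delivers nothing.

In HeLa cells, SRSF3 knockdown also lowers RBM7, ZCCHC8 and MTR4, which form the exosome adaptor NEXT. In HEK293 that is only a suspicion, so add all three and the core subunit RRP40 to your blot, quantifying against diluted control lysate. Measure a known NEXT substrate too, such as a promoter upstream transcript. If these hold steady, this explanation is unlikely. If the partners fall, write that SRSF3 promotes turnover "directly or indirectly", however well it binds.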